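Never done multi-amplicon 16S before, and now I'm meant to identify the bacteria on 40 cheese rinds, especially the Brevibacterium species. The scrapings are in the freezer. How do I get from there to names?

I'd extract DNA, amplify several 16S regions, sequence them and combine the results with SMURF or its QIIME 2 implementation, Sidle.

Put about 100 mg of each rind through DNeasy PowerSoil Pro, bead beating thoroughly because Brevibacterium is tough. Include an extraction blank and a mock community. Ask a facility for a panel that includes V1-V3 and V4, with primers checked against Brevibacterium, aiming for 20,000 read pairs per region at 2 x 300 bp.

Split and trim reads by primer with Cutadapt, denoise with DADA2, then reconstruct against SILVA or the dairy-focused DAIRYdb. Try four rinds first. If Brevibacterium comes back with many candidates, compare with each region run alone, since uneven amplification can add spurious ones to the combined result.

Close Brevibacterium species may remain inseparable, and older references often label B. aurantiacum as B. linens. If exact species are essential, shotgun sequence a few representative rinds.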